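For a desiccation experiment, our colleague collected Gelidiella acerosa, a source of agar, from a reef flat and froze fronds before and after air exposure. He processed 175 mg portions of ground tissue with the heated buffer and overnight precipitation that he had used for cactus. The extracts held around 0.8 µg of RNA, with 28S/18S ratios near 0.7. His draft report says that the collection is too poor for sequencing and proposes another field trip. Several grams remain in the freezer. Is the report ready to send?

The report would blame the collection for losses that may well have occurred during extraction. If his cactus procedure is the usual CTAB/LiCl one, it is a poor first choice for a red alga that makes agar. A short guanidine and silica preparation can be expected to yield about four times as much or better, and generally preserves the RNA more successfully.

Being full of polysaccharide does not make a tissue a candidate for CTAB. Brown algae benefit because their phenolics and viscous alginate defeat columns. With fewer such compounds in reds, the main threats appear to be RNase activity and losses over a long procedure. Adjusting the temperature, adding phenol or buying a specialist kit is unlikely to solve this.

He should mix one batch of the remaining powder, keep it frozen and process three portions in this way.

1. Add 0.5 mL of lysis solution (8 M guanidine hydrochloride, 20 mM MES, 20 mM EDTA) to 150–200 mg and vortex for one minute.
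2. Pellet the debris for five minutes at 15,000 g at room temperature.
3. Transfer the clear liquid, mix it 1:1 with absolute ethanol and pass it through a silica RNA column for one minute at 8,000 g.
4. Using the same spin, apply one 400 µL wash of 3 M sodium acetate and two 500 µL washes of 70% ethanol.
5. Remove residual ethanol with five minutes at 13,000 g, recover the RNA in 20 µL of water and digest the DNA with DNase.

Only a few agar producers underpin this advice, so he should run his old procedure in triplicate beside it. A usable extract needs both sufficient RNA and a 28S/18S ratio of 1.0 or more. Absorbance ratios should approach 2, although they are unreliable under roughly 80 ng/µL. He can judge the need for another trip once he has those measurements.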